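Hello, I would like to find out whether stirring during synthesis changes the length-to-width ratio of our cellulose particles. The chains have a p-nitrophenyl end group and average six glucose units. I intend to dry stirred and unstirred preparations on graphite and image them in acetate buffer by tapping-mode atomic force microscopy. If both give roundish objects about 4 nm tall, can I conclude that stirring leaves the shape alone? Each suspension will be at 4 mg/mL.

No. On graphite, this material gives round features that the tip follows badly, so their ratios would tell you little about stirring. They stand about 4 nm tall, just like the measurable sheets it gives on mica, and their identity remains uncertain. Changing the support is the step that matters most.

1. For each preparation, spread 60 µL over about 1 cm² of freshly cleaved mica and air-dry for 16 hours at room temperature.
2. Rinse with deionised water and gently blow away droplets with carbon dioxide.
3. Paint a nail polish border, let it set, and add 220 µL of 50 mM sodium acetate, pH 5.0.
4. Use tapping mode with a probe of about 0.25 N/m and 5 nm tip radius.
5. Scan fields twice and keep outlines that repeat. If they do not, try reducing the force first.
6. Take several profiles across each isolated sheet and divide length by width.

Compare the two distributions of ratios, and describe them as belonging to mica-bound sheets after drying and rehydration.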